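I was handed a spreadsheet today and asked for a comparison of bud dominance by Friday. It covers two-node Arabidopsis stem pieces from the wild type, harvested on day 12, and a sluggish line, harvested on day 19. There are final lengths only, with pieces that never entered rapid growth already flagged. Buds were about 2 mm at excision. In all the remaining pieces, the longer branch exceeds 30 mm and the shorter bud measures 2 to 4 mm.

Could final lengths fool me? They would if a leader had stopped and its suppressed neighbor had caught up, making strong competition look weak. But my shorter buds are all still close to their starting size, so nothing has caught up, even by day 19. I don't need a repeat with daily measurements.

I'll calculate the relative growth index, longer length divided by combined length, for each active piece and compare the lines, giving the percentage active separately. Values near 1 here mean just what they appear to mean: one bud dominated.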